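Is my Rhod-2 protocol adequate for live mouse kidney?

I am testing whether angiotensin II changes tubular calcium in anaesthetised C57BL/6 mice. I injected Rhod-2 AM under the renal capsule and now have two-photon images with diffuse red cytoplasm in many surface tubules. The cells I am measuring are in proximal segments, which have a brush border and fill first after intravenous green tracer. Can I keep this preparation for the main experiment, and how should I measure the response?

Injection under the capsule is the usual way to load surface tubules, and its weakness is that it leaves collecting ducts almost unlabelled, even with an anion transport inhibitor present. Poor access is the likely reason, though that is unproven. Someone studying those ducts could mistake empty cells for unresponsive ones and would need tubular or interstitial micropuncture. You are measuring proximal tubules, which this route does load, and your images show dye in their cytoplasm. Keep your preparation.

1. Exteriorise the kidney and steady it without restricting its blood supply. Keep the mouse warm.
2. Give the same subcapsular injection as before, then allow roughly half an hour for the ester to be cleaved.
3. Confirm proximal identity in each field from the brush border and early tracer arrival.
4. Outline cells whose cytoplasm is clearly brighter than in proximal tubules far from the injection, since this segment has considerable autofluorescence. Omit injured cells, blocked tubules and cells dominated by mitochondrial speckles.
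5. Run an untreated recording of the full intended length to check for fading and drift.
6. Image at around 1 Hz, spending as long on the baseline as on the period after angiotensin II. Give control mice the same volume of vehicle.
7. For each cell, calculate F/F₀ = (signal − background)/(resting signal − background). Take the resting value from quiet baseline frames.
8. Note luminal diameter and discard frames that shift out of focus. Angiotensin II affects blood pressure and filtration, so it can move the tissue and alter flow.
9. Finish with a positive control, such as local ATP, before scoring a cell as negative.
10. Average the changes in mean signal and peak frequency within each animal, and compare the groups with mice as the replicates.

Micropuncture would add difficulty and a risk of tubular injury to an experiment whose target cells are already loaded.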